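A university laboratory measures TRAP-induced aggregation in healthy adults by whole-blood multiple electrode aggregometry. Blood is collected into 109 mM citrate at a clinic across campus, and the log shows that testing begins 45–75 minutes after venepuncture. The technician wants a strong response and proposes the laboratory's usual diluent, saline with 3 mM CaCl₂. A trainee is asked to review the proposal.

**Question 1. When can adding calcium to the diluent be counterproductive?**

It can backfire when citrated blood is tested almost immediately. At about five minutes, the TRAP response with calcium is roughly 30% lower than it will be after resting. The response with plain saline is already complete, so saline appears to give more aggregation at that stage.

**Question 2. Does that concern affect this laboratory?**

It does not, because every tube is at least 45 minutes old. All fall within the preferred window of 30–120 minutes, when the early depression has passed and calcium increases the response. The technician's proposal is right.

**Question 3. How should the samples be run?**

Proceed as usual with 154 mM NaCl containing 3 mM CaCl₂. Mix 300 µL of warm diluent with 300 µL of blood and incubate for three minutes at 37 °C. Add 20 µL of 1 mM TRAP-6, then record the area under the curve for six minutes. Keep logging the delay for each tube.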